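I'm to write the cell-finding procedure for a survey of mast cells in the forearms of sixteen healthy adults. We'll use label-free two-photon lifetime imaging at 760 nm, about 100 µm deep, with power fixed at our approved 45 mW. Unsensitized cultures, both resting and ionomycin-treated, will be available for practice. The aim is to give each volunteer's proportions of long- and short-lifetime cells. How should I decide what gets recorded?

Skin damage is what everyone will ask about, but the power is already fixed at an approved level.

What bothers me is that I'm defining an acceptable candidate before seeing the full range of real ones. If the definition rests on a trait that one class lacks, that class disappears unexamined. Gene function catalogues have this trouble: delete every category labelled non-plant, with everything beneath it, and real root biology goes too, because the headings were written with animals in mind.

My tempting definition would be "a bright granular spot", and the cultures would reassure me, since their long-lifetime cells are the brighter ones. But in living dermis the order is reversed. I couldn't have deduced that, and its cause is unknown. Short-lifetime cells give roughly 800 photons/mW and long-lifetime cells roughly 300, with 6.8-second frames and 7×7 binning at about our power. Picking by brightness would probably make every volunteer's long-lifetime share too low.

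So I'll build the procedure around the dim, long-lifetime group. The operator will search near capillary loops and inspect faint, round cells about 10 µm across in collagen gaps, checking granularity too. I'll pilot both groups in skin at matched depths, then set exposure to pilot time × required photons / pilot photons, using the dim group's counts and staying within our exposure limits. The threshold must admit those cells as well. Finally, I'll rescan some fields for longer with a lower threshold, and revise the settings if the long-lifetime share goes up.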